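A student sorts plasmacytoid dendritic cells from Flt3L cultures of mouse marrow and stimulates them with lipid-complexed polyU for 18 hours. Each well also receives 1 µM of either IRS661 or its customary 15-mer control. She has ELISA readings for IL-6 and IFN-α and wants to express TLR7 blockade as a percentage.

Above baseline, let vehicle give V, antagonist give A, and control give V + S, where S is the control's contribution. Apparent inhibition, 1 − A/(V + S), exceeds 1 − A/V when S is positive and some response remains.

Limited evidence indicates that this 15-mer stimulates by itself, and that S can be positive for IL-6 yet negligible for agonist-driven IFN-α. Each cytokine therefore needs checking.

She should repeat with an equimolar IRS661 scramble of matching length and backbone, adding vehicle wells. For both cytokines, the scramble must match vehicle in medium, lipid alone and complexed polyU.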